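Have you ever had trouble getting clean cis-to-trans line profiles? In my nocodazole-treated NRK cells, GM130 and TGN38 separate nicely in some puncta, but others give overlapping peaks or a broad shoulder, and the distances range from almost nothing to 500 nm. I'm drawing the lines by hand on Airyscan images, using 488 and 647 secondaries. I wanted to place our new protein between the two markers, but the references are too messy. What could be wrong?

The likeliest cause is stack orientation. Mini-stacks point in all directions, so side views separate the markers, face-on views superimpose them, and tilted ones give shoulders.

Take short z-stacks and select isolated side views, where the markers form parallel bars. Giantin helps if you have a spare channel, since it appears as a ring face-on and a bar or two dots from the side. Choose by shape, without looking at your protein, and draw a line several pixels wide perpendicular to the bars.

If side views remain messy, check chromatic shift with multicolour beads. A displacement in the same direction across neighbouring puncta gives it away, and channel registration fixes it. TGN38 also labels tubules and carriers beyond the stack, so exclude puncta with multiple lobes.

To place your protein, image all three together and use background-subtracted intensity centroids, which are steadier than hand-picked peaks. Project its position onto the axis from GM130 (0) to TGN38 (1). Tilt shortens both distances proportionally, so the ratio survives, provided you discard stacks with very little separation. This is essentially the GLIM method from Lei Lu's lab.

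Aim for 50 to 100 mini-stacks across several cells, and validate with a medial marker such as mannosidase II. If TGN38 stays too irregular, use tagged GalT as a more compact trans reference.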